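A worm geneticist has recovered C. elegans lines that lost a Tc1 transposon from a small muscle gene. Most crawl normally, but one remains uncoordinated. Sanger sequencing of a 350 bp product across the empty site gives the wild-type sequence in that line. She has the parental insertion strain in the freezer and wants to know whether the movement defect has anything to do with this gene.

Sequence the whole gene, its promoter and at least 2 kb on both sides of the empty site, in the uncoordinated line and its parent. This follows from how the line arose.

1. Excision breaks the chromosome, and the cell repairs it.
2. Repair can remove and resynthesize flanking DNA, so a correctly restored junction does not guarantee correct flanks. In flies, P-element excision lines with clean sites can carry tiny indels 1–2 kb away.
3. A 350 bp product cannot reach such a change, and a routine gel cannot resolve it. She therefore needs overlapping amplicons, every one sequenced.
4. The chromosome already carried variants before excision. Only differences from the parent are candidates, and each needs confirming from a separate PCR.
5. A candidate may be harmless, so assigning the defect to this gene requires complementation tests and transgenic rescue.

The fly evidence is slight, the role of repair is inferred, and Tc1 may behave differently. Her own comparison will check this line. If the defect maps here but the sequence matches, she should widen the window.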